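On an antibody blot, the normal band of the enzyme PTEN can fade after S-nitrosocysteine treatment with no matching oxidized band appearing. The protein is still there, but the antibody detects this oxidized form poorly, probably because its recognition site is covered. Oxidation is underestimated, even though a peroxide control works. Success with one form of a target does not validate a measurement of all its forms.

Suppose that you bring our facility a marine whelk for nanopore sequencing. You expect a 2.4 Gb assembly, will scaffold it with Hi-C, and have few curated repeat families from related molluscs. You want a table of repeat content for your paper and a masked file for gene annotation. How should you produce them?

Your table must also cover every form of its target. The familiar choice, RepeatModeler followed by RepeatMasker, responds well to interspersed elements and short tandem units, and a long list of transposons can be as reassuring as that peroxide control. Long satellite arrays are the band that never appears. In slugs they can go largely undetected, leaving the total low and the mask incomplete. We suspect the same risk in whelks, and a separate search should show whether it applies.

Chemical reduction restores the PTEN signal, but here you need a second detector. After RepeatMasker, hardmask the interspersed repeats in a copy of the assembly. Run Tandem Repeats Finder on it, starting with `2 7 7 80 10 50 500 -d -h -l 10`. Convert the hits to zero-based BED intervals, merge them, and give the newly found bases their own row. Please also run HiTE and quote ranges for element classes, whose shares vary by pipeline even when interspersed totals are close. Calculate overall content from the union of tandem and RepeatMasker intervals, and send us the original assembly softmasked with that union.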